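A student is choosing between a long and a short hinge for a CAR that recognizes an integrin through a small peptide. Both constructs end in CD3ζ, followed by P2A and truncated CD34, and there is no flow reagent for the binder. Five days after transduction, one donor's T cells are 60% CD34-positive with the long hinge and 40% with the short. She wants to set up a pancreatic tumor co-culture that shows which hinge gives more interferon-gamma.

Cytokine output depends on the number of transduced cells, the amount of CAR each carries, and how well that CAR works. Isolating the last factor requires knowing the other two.

CD34 supplies only the first. Although marker and CAR share a transcript, they need not accumulate together. One hinge construct can yield ample CD34 and almost no CAR, and matching on CD34 would then blame the hinge. The cause and frequency of this are unknown, so each final construct needs checking **before normalization**.

Both CARs contain CD3ζ, so one antibody can measure both. Wash and lyse about five million cells per culture, plus donor-matched untransduced cells. Add a known expressing CAR and marker-free versions if available. Run equal protein on a reducing gel and blot against the CD3ζ cytoplasmic region, starting near 0.2 µg/mL. Detect GAPDH using a different antibody species and fluorescence channel, since small CARs can migrate beside it.

Every lane should show endogenous CD3ζ near 16 kDa. Expect the CAR at 0.11 kDa per residue, plus glycosylation, and absent from untransduced cells. A much heavier band may be uncleaned-up read-through, meaning an uncleaved CAR-CD34 fusion.

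The unsaturated CAR signal C scales with cells loaded, the CD34-positive fraction f, and CAR per transduced cell E. GAPDH signal G scales with cells loaded. Dividing cancels the loading:

E ∝ C / (G × f).

Here f is 0.60 or 0.40. The estimate is rough, lacks a validated cutoff, and does not establish surface display.

If E is comparable, mix two parts long-hinge culture with one part untransduced cells to reach 40%, then base effector-to-target ratios on CD34-positive counts. If E differs substantially, report the comparison as confounded.

A faint or missing CAR band with good endogenous CD3ζ means expression failed. More cells cannot raise E. Sequence the plasmid and test without the marker cassette. If expression and function return, compare both hinges that way, or verify another shared format.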